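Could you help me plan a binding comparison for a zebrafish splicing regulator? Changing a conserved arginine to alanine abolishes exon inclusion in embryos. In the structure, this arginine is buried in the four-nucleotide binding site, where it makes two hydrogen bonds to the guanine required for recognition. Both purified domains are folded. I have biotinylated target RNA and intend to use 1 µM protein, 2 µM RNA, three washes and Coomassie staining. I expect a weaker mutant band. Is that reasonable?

Yes, go ahead. I would expect a nearly unchanged band if you were removing one peripheral backbone contact from a long, tight-binding channel, with reagents far above Kd. Your arginine is buried and reads an essential base in a small site. Few contacts remain to make up for it, so a large affinity loss and faster escape during washing are likely.

1. Run wild type and mutant together at your planned concentrations, saving an input sample of each.

2. Include beads without RNA to measure background, and an RNA with that guanine replaced to confirm specificity.

3. Keep wash volumes, salt and timing identical across tubes.

4. Measure bands within the stain's linear range, subtract background and normalize to input. Repeat independently.

5. Read a reproducibly weaker mutant band as impaired recognition of the target.

Different labs have had mixed results predicting pulldowns from structures, so check yours with a gel shift, titrating each domain against trace RNA. That will also estimate how much affinity was lost, which a faint band cannot tell you.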